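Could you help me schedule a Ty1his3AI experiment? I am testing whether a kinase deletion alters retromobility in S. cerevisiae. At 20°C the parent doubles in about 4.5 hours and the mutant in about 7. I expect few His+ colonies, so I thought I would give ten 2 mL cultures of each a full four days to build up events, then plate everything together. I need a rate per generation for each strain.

Get your extra events from larger cultures, and give each strain its own harvest time. By day four, your parent will probably be entering stationary phase while the mutant is still growing. Apparent rates can drop around sixfold at that stage, so an unaffected mutant could look hypermobile.

1. Confirm that both strains are still mid-exponential at 10⁷ cells/mL.
2. From 30°C starters, seed independent cultures, perhaps 20 mL each, at 5,000 cells/mL and grow them at 20°C.
3. Allow eleven doublings, or about 50 hours for the parent and 77 for the mutant, plus lag. Let measured density decide.
4. Plate at once on histidine-free and rich media. Do not keep the parent growing at 30°C while you wait, because its His+ fraction will shrink with successive doublings.
5. Use dilution-corrected counts to obtain frequencies and verify matched doublings. Present fluctuation estimates as apparent rates, stating phase and doublings.

The bias may differ in your background, so confirm any difference at another exponential density and compare the strains' losses during regrowth.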